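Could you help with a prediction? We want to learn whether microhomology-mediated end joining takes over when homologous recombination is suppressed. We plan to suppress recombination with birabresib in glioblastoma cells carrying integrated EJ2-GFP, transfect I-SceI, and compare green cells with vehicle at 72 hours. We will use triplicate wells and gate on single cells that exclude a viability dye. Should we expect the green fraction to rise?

Most people would ask about autofluorescent dead cells, but your viability gate deals with those. My concern is that you are asking broadly perturbed cells to report on themselves. A readout has its own route of production, and a drug that alters that route will seem to alter the biology. For example, L-778,123 makes maturing leukaemia cells look immature, probably by keeping their markers from reaching the surface, although the maturation genes are active.

Your marker is GFP, and its error runs upward. Birabresib can turn these cells green with no I-SceI present. Collisions between transcription and replication might break the reporter, but that is untested. Your fraction could therefore hold steady or even rise while end joining falls, and you would credit the pathway with compensating. In plasmid assays, this drug actually inhibits both pathways.

Add nuclease-free drug and vehicle wells at the same dose and duration, and do so for any other drug or reporter you bring in. If background increases appreciably, move to non-replicating plasmids linearised beforehand, using different colours for the two pathways and for transfection. Pretreat for about two hours and read at 24, with intact plasmids in every treatment to correct for expression. Confirm that the cell cycle is unchanged, and consider pathway competition only if an increase survives that measurement.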